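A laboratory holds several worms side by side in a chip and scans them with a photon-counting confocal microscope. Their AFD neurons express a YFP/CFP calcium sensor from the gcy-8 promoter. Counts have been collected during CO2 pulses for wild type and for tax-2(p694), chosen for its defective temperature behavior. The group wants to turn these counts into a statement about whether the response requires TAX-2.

The design follows from tracing how genotype becomes photon counts.

1. Genotype sets the channel supply. A null removes functional TAX-2, whereas p694 alters a promoter. Behavior can fail before the supply reaches zero, so testing requirement means imaging the null tax-2(ot25) alongside p694, with the same sensor and sequence-confirmed alleles. This choice can reverse the conclusion: AFD's late rise grows in p694 and disappears in ot25.

2. Channels shape calcium over time. AFD normally dips, rises late, and spikes when CO2 ends. A pulse average sets the dip against the rise, while the maximum reports the spike. Because neither allele erases everything, each phase needs its own measurement.

3. Calcium sets the ratio R = Y/C, where Y and C are background-corrected counts. Each phase is therefore measured as (Rf − R0)/R0. The dip takes R0 from 30–10 seconds before onset and Rf from 10–30 seconds afterward. The rise uses the last 30 seconds before onset and the last 30 of the pulse. The spike uses 16–8 seconds before removal and 8–16 afterward. Adjust these on wild-type traces.

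4. Sensor abundance sets precision. Ignoring background, the fractional counting noise in R is about √(1/Y + 1/C), so quartering both counts doubles it. Since gcy-8 activity depends on tax-2, the null is dim, although p694 stays normally bright. Retain and genotype faint animals, scan them longer, and match wild-type settings to each mutant.

5. Noise sets what absence means. Image roughly 10–20 animals per genotype across days, using three-minute pulses of 3% CO2 in 21% O2. Use mock switches to check that a normal-sized change would be detectable.

Shared defects then give the firmest evidence, and responses surviving in the null suggest another pathway. Why the alleles disagree is unresolved, and AFD-specific rescue would help test it.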